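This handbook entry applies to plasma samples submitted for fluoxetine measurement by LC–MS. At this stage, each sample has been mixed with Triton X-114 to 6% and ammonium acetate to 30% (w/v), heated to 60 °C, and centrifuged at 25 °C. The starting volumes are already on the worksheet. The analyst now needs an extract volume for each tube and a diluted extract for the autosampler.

1. Find the viscous phase first, because this much salt can suspend it between two aqueous layers, and the arrangement depends on conditions.
2. Decant the top layer. This clears only the liquid above the extract.
3. If a bottom aqueous layer is present, reach it with a microsyringe and draw it off slowly. Left in place, it inflates the volume, dilutes the drug, and carries salt into the instrument.
4. Measure the surfactant, then add ethanol. Keep this order, since solvent would mix any remaining salt solution into the extract.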